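Stripe assays are meant to reveal how embryonic neurons respond to a guidance protein. A coating that repels one population can leave another evenly scattered, probably because it triggers too little signalling to stop them. With fivefold more protein, those cells gather on the stripes. An input sufficient for one responder can thus make another seem indifferent.

**Exercise**

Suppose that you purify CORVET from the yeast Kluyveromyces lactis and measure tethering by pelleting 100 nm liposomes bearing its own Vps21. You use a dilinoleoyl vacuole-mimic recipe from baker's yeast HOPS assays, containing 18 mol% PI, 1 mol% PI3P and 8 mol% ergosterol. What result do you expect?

**Solution**

The recipe was established on another target, and anything with a higher threshold will look inactive. HOPS corresponds to the repelled neurons, CORVET to the scattered ones, and PI3P to the coating. Suspect little tethering, which could be misread as a species difference.

Baker's yeast CORVET needs about 10 mol% PI3P, and even that fails in plain dilinoleoyl PC/PE. The requirement is untested in K. lactis, so check it. Keep the full dilinoleoyl background and compare 1, 5 and 10 mol% PI3P, setting PC to 47.6 minus that percentage. Include Rab-free controls at each level. If PI3P is limiting, Rab-dependent tethering should emerge as it rises.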